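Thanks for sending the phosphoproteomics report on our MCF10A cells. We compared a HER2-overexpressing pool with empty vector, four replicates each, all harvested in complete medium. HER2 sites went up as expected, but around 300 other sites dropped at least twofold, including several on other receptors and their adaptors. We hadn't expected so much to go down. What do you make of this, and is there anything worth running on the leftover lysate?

My best bet is negative feedback. Sustained HER2 signalling through ERK and mTOR/S6K dampens other receptors and adaptors, which the EGF and insulin in complete medium keep active in your controls.

First check the report's normalisation, since large HER2-driven increases can push unchanged sites down when samples are scaled to equal total signal. A broad, uniform shift would suggest this. Then use the lysate as follows:

1. Blot two or three of the decreased sites alongside their total proteins. This validates the drops and separates reduced phosphorylation from protein loss. EGFR, IGF1R and IRS1 are good candidates if they are on your list.
2. Blot phospho-ERK, phospho-AKT, phospho-S6K and MIG6. Higher pathway activity with more MIG6 or less IRS1 would support feedback.
3. If the lysate is non-denatured, immunoprecipitate GRB2 or SHC1 and probe for HER2 and EGFR. A shift towards HER2 would suggest competition for shared adaptors, my second choice. An overexpressed receptor can lower other receptors' signals by tying up a partner that is in short supply.
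4. Reserve about 20 micrograms per sample for an unenriched proteome, so you can correct sites for protein abundance.

Next time, match confluence and time since feeding, as both strongly affect MCF10A signalling. Include starved cells with and without ten minutes of EGF or insulin, plus a MEK inhibitor or rapamycin arm. Recovery with either inhibitor would point to feedback. If neither helps and the pull-down shows a shift, express more of that adaptor in both pools. Competition predicts that the gap between them will narrow at sites that depend on it.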